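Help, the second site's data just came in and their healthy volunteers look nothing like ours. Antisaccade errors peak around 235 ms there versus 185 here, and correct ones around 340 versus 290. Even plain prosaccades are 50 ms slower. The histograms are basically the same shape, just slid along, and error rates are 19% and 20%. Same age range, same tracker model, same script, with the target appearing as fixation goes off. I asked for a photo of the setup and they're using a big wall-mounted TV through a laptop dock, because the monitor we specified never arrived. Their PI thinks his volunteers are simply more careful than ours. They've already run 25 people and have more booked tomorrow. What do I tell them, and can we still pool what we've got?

Tell them it's almost certainly display lag from the TV, possibly with some from the dock, and that the data are very likely salvageable. The script logs target onset, but the picture appears about 50 ms later, inflating every latency. More careful volunteers should make fewer errors, and wouldn't shift prosaccades, errors and correct responses by identical amounts.

Here's what I'd ask them to do before tomorrow.

- Change nothing until the current setup has been measured, because you need that number to rescue the first 25. Record the picture mode, resolution, refresh rate and cabling.

- Measure from the onset marker to actual light change with a photodiode at the target's height, over about 100 trials, to get the mean and spread. Do the same at your site. Failing that, film the TV and laptop screen together at 240 frames per second for a rough relative lag.

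- Then switch to a directly connected computer monitor and measure again. If they're stuck with the TV, bypass the dock, select game mode and turn off picture processing. If they can't measure in time, run tomorrow's people on the unchanged setup or rebook them.

- Check screen size and viewing distance, since the same script may be drawing targets at different visual angles.

You can pool latencies if the lag is stable to within a few milliseconds. Subtract each setup's measured delay, rather than the 50 ms group difference, which would erase any real site effect. Then reapply your anticipation cutoffs and express saccade windows and rescore the errors, because a guess made at 40 ms currently looks like a valid response at 90. Keep site in the model, log each person's setup and report the correction.

If the lag varies widely or can't be recovered, you can still combine error rates and within-person latency differences, such as antisaccade minus prosaccade, provided the target geometry is comparable. Analyze absolute latencies and their variability separately by site.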